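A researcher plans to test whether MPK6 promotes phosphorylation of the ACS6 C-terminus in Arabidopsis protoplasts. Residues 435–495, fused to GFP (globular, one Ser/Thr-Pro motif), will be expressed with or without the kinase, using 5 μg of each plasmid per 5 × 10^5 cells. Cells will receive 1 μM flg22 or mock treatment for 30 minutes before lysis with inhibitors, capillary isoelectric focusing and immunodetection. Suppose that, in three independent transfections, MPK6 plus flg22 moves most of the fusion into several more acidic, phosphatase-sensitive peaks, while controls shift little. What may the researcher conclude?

I start with what moves a protein in isoelectric focusing. Added phosphates lower its pI, and reversal by phosphatase distinguishes them from deamidation or clipping. Several acidic, phosphatase-sensitive peaks therefore suggest a fusion carrying different numbers of phosphates.

My first question is whether those phosphates could sit on GFP, since the assay sees the whole fusion. GFP has one Ser/Thr-Pro motif, the minimal MAP kinase target, but it lies in a tightly folded protein and should be a poor substrate. To overturn the reading, GFP would need to be efficiently phosphorylated at several positions. Even complete occupancy of its one motif would give essentially one new charge state. The ACS6 tail, by contrast, is flexible and carries three clustered Ser-Pro sites, which naturally explains a ladder. GFP alone would be a tidy control, but I would expect it to barely move.

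I also wonder about flg22 activating endogenous kinases, including MPK3, MPK6 and calcium-dependent kinases. They are present in the flg22-treated sample without added MPK6, however, and that sample shifts little. They cannot by themselves account for the difference, although overexpressed MPK6 could in principle act through another kinase.

Finally, phosphorylation can stabilise ACS6, so selective survival might enrich the modified forms. That could influence the exact percentage, but it still requires phosphorylation, and it is unlikely to be the main explanation for such a large shift within 30 minutes.

I would let the researcher conclude that MPK6 promotes flg22-induced phosphorylation of the ACS6 C-terminal fragment in protoplasts, very probably at multiple sites. The natural figure to report is the shifted fraction of total fusion signal in each condition. Naming the residues would take alanine substitutions or mass spectrometry, and demonstrating direct transfer would take an assay with purified proteins.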